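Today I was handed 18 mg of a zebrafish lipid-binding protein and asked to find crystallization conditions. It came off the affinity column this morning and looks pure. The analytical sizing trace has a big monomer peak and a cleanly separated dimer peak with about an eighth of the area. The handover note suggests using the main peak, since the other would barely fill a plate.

Before I write off the dimer, I should ask whether this ratio has settled. Separate peaks mean any exchange is slow, and the sample is only hours old. In three days, dimer could be the majority.

I'll keep 8 mg in the cold room at about 6 mg/mL, solubility permitting. The other 10 mg gets separated and screened today, minus the valley.

Each morning for at least three days, I'll inject the same amount of reserve and plot dimer area over the summed areas. A plateau is my cue to fractionate, while a growing void peak or shrinking recovery ends the wait early. I'll also run gels with and without reductant for cleavage and disulfides.

What if the pools regenerate each other when I recheck them on days one and three? That would make freshness essential, because perhaps only one crystallizes, and only before it reverts. So I'll keep them apart, dispense directly after concentrating and flash-freeze the remainder.

The precedent is slim, so both get identical screens, mg/mL and temperature. Every tray label will show species and hours since elution.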